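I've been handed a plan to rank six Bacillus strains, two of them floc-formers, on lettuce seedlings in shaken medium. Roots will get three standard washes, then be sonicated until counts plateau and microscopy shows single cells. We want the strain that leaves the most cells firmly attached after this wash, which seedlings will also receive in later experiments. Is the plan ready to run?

Clumps could each give just one colony, but the verified dispersal covers that. What catches my eye is the discard before counting, since uneven recovery can distort a comparison. Filtering wound fluid in urea alone understates its peptide variety, probably because some peptides stay stuck to retained proteins or the membrane. Likewise, washing can shear thick biofilms from roots and make floc-formers look like weak colonizers.

For that to mislead me, though, the lost cells must belong to the quantity I want. Here they don't. The floc-formers may shed plenty, but our question is how many cells remain after exactly this wash.

The plan is ready. I'll wash all strains identically, sonicate and plate as written, and rank mean log colony counts per millimetre, reporting the result as firm attachment.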